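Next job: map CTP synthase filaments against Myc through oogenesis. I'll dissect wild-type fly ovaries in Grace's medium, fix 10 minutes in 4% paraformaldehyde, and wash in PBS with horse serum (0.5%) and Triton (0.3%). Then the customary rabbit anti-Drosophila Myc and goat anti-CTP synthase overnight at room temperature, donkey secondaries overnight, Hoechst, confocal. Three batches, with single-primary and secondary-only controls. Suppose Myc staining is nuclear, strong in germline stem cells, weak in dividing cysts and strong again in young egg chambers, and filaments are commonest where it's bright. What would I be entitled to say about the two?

I wonder first whether the Myc antibody could be showing another protein, since omission controls don't establish specificity. That protein would have to be nuclear and reproduce the high, low, high sequence already established for germline Myc. With the customary antibody, I find that unlikely.

Could handling create the filaments? They respond to nutrient stress, but Grace's medium supplies sugars and amino acids, and a prompt dissection leaves little time for rearrangement. Ten minutes of paraformaldehyde is reasonable for these small structures. Triton, the warm overnight incubations and Hoechst all follow fixation, and poor penetration would hardly dim the cysts while sparing larger egg chambers.

Horse serum might bind a little anti-goat secondary, but I'd expect haze or slight dimming from that. Donkey secondaries suit these primaries, and the single-primary controls would expose cross-talk. Neither problem would readily yield nuclei in one channel and cytoplasmic filaments in the other.

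With clean controls, I'd be entitled to say that CTP synthase filament occurrence correlates with nuclear Myc through early oogenesis, both being high in stem cells, low in dividing cysts and high again in young chambers. To say that Myc controls the filaments, I'd need to lower or raise it and compare cells at the same stage.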